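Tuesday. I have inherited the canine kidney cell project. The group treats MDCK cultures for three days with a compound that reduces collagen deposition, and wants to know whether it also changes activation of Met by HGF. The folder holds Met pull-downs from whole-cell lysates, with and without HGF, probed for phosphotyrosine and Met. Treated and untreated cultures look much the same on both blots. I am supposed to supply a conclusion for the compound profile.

What do these blots actually count? The beads collected Met from everywhere in the cell, but HGF could bind only what was outside. Three days with less matrix might have redistributed Met without changing its amount. A smaller exposed pool working harder would look just like this, so for now I can claim only that net phosphorylation is similar.

I need a rerun with companion plates that never see HGF, since it triggers uptake. I'll tag those with a biotin reagent that cannot enter cells, quench, lyse and recover the tagged proteins on streptavidin. Subconfluent cultures throughout should keep tight junctions from blocking access. My controls will be an unlabeled plate, a cytosolic marker and a surface reference unaffected by the compound.

For each run, I'll set untreated cells to one, multiply HGF-induced phospho/total by total Met, and divide by reference-normalized surface Met. The profile gets that index, the original ratio and the surface level.

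I have no evidence yet that Met moves, and the index needn't predict behavior, so I'll add a scattering assay too.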